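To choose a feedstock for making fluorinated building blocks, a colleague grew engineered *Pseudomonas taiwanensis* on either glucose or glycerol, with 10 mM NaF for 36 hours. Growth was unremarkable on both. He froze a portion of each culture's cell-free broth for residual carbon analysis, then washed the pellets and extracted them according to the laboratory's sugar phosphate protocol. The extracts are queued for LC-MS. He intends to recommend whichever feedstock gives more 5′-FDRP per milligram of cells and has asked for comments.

The frozen broth should join the queue before any feedstock is chosen. In the related *P. putida*, 5′-FDRP tends to accumulate mainly in the medium during long fluoride exposure. If that happens here, the extracts will rank the feedstocks by the small amount left behind.

Unremarkable growth does not exclude this. Turbidity can hide cells with fluoride-damaged membranes, from which even charged compounds may escape. Export is another possible route. The distribution in *P. taiwanensis* cannot be inferred from its relative, so he needs to measure it on both feedstocks.

He should assay the broth against submicromolar standards in matching medium. He should then repeat the harvest, retaining the washes and spiking parallel pellets before extraction. Each fraction's concentration is multiplied by its volume and divided by its recovery. Broth, wash, and pellet amounts from equal culture volumes are added and divided by dry weight, and that total should decide the ranking.

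Propidium iodide staining, adjusted for cell density, would show whether NaF damages these cells relative to equimolar NaCl and untreated controls.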